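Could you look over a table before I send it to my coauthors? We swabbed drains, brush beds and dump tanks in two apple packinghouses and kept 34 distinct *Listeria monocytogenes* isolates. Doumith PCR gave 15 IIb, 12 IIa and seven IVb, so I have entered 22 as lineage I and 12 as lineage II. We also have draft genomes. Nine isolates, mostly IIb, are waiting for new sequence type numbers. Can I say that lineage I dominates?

Those nine new sequence types (STs) stand out, because they come from packinghouses, where lineage III can be common. Some lineage III strains carry ORF2819, the IIb marker, and the Doumith PCR cannot exclude lineages III or IV. Your lineage I total may therefore be too high.

1. Keep the known lineage for each established ST.
2. Compare the new profiles with known ones. An ST sharing six of seven alleles with a member of an established clonal complex normally takes that complex's lineage.
3. For the remainder, build a neighbor-joining tree from core-genome MLST allele differences, including references from all four lineages.
4. Assign each isolate to the lineage it clearly clusters with. Where the PCR disagrees, follow the tree and list the pattern separately, without inferring a serotype.

Meanwhile, enter the unresolved IIb isolates as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." IIb still usually means lineage I, and the frequency of exceptions is poorly known, so recount after placement before claiming dominance.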